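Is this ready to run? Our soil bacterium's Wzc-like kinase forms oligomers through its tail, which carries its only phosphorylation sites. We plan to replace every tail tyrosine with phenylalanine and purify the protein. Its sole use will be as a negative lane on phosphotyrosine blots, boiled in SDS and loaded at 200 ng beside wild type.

You're changing residues that have both a chemical and a structural role, which can mislead when the measurement responds to both. In polysaccharide experiments, phenylalanine probably breaks a subunit contact that phosphate also breaks, so the mutant can behave as though phosphorylated. Those experiments need an intact tail, with inactive kinase, phosphatase and double mutants to establish direction.

That error requires a readout that depends on assembly. Yours has none, because boiling in SDS takes both proteins apart, and the antibody reports phosphate on the separated chains. Phenylalanine cannot carry that phosphate, which is exactly what your control needs. Go ahead with the substitutions, load 200 ng of each protein, and treat any signal in the mutant lane as background.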